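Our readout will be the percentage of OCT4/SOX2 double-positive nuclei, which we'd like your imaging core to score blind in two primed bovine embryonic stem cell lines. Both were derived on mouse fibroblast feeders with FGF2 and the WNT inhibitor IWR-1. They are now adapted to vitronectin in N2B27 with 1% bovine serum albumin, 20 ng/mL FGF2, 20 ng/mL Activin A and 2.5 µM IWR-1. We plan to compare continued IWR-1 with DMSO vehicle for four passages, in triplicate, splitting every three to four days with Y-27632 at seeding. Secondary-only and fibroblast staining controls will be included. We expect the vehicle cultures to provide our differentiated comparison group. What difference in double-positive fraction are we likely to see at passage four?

The expected difference depends on what must happen for a double-positive cell to become a negative nucleus in the final image.

The first step is loss of the inhibitor. Four passages give 12 to 16 days with repeated medium changes, so carryover should be negligible. That is also ample time for existing OCT4 and SOX2 protein to disappear if transcription stops.

The second step is a rise in WNT signalling. IWR-1 stabilizes AXIN and promotes β-catenin destruction, so removing it permits signalling but supplies no ligand. The lines were derived with IWR-1 on feeders, which are a potential source of WNT. Those feeders are now gone, and the stated medium contains no added WNT agonist. Activation would depend mainly on the cells' own secretion, which has not been measured. Use of the inhibitor during derivation therefore does not establish a continuing need on vitronectin.

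The third step is exit from pluripotency. Vehicle cultures still receive FGF2 and Activin A at 20 ng/mL each, the main signals sustaining the primed state. Strong endogenous WNT could cooperate with Activin to drive mesendoderm and extinguish SOX2, so a large fall is possible. With weak WNT, however, the cells remain in a maintenance medium, and they could change lineage bias while still scoring positive for both markers.

The last step is remaining in the culture to be counted. Cells that differentiate may divide more slowly, detach or replate poorly, and each split would then dilute them. Y-27632 aids survival but does not ensure equal recovery. The endpoint could thus stay highly positive despite some ongoing differentiation. Blind scoring and the staining controls establish that negative nuclei can be recognized, but cannot ensure that the vehicle arm contains any.

The best expectation is therefore little or no difference at passage four, with both arms remaining mostly double-positive, although results on IWR-1 withdrawal differ between laboratories, and a line with strong endogenous WNT could depart from this. Vehicle cannot be relied on as the differentiated group. The comparison should run as a test of whether IWR-1 is still needed, with one added arm per line to supply the differentiated reference: serum-containing medium without FGF2, Activin A or IWR-1, stained and scored alongside the others.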